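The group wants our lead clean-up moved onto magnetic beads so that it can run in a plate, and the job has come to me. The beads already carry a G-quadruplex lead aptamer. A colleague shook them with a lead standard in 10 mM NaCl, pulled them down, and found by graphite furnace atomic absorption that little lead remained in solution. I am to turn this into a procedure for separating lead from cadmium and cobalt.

DNA in dilute monovalent salt tends to collect divalent metals regardless of its sequence. The depleted supernatant might therefore look the same with any oligonucleotide, and my first task is to find a medium that suppresses that binding.

My starting candidate is 5 mM MgCl₂ at pH 6.0 with nothing added. I will equilibrate, bind and wash in it at 4 °C, confirming the pH once the metals are in. A 30 mg Sepharose cartridge needs a 5 mL wash, so I will try five 1 mL resuspensions and save each. Three seven-minute soaks in 250 µL of 1 mM EDTA, pH 6.0, at room temperature should then release the lead.

Poly-T beads will get identical treatment, and I will follow all three metals through the supernatants, washes and eluates. On Sepharose I would expect around 80% lead recovery against 10% for control DNA, but I cannot assume that this transfers to magnetic beads. I will screen other media alongside and accept one only if it removes cadmium and cobalt and also leaves the poly-T beads nearly free of lead.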